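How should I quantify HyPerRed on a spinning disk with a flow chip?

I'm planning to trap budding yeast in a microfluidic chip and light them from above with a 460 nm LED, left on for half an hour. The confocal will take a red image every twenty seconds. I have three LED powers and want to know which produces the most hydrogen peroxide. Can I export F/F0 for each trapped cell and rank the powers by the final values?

Best answer: F/F0 won't give you that ranking, and it can even get the sign of the response wrong. When budding yeast sit in continuous blue light, HyPerRed stays flat for a couple of minutes and then gets steadily dimmer while peroxide goes up. The likely explanation is that bleaching takes away more signal than peroxide adds. Turning up the LED changes the fading as well as the peroxide, so your final values would mix the two.

Measure the fading with C199S, the version of the probe that doesn't respond to peroxide:

1. Express C199S in the same yeast background. It is red too, so it goes in separate cells, loaded in their own chamber or run.
2. Record those cells at all three LED powers, with the same confocal laser power, exposure, frame interval and duration as the sensor cells. Take a frame before switching on the LED in every run.
3. For every cell of either strain, divide the trace by its value in that frame. This is your F/F0.
4. Average the C199S F/F0 values at each time point, keeping the powers apart.
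5. Divide each sensor cell's F/F0 by the C199S average for that time and power.

Values above 1 mean peroxide has increased. Suppose a sensor cell ends at 0.75 and its reference at 0.60. The ratio is 1.25, so a cell that lost a quarter of its brightness has gained peroxide. This is a relative measure, and it assumes both probes fade by the same fraction.

Don't try to save yourself a strain by fitting an exponential to the sensor trace and dividing that out. The fit can swallow the slow rise you want to measure.

Your spinning disk may give a different onset and speed of decline, which the C199S runs will show you. Book time for both strains at all three powers, and rank the powers on the output of step 5.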